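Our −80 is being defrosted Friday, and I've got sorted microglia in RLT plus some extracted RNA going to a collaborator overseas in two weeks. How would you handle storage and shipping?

Move everything to another −80 by Thursday, carrying it on dry ice. Both RLT lysates and purified RNA keep for months at that temperature, so the main thing is to avoid thawing. If there's no spare space, bury the boxes in dry ice in an insulated container somewhere ventilated, top up daily, and return them once your freezer is back at temperature.

Ship both on dry ice, in screw-cap or well-sealed tubes inside a labelled, sealed bag. Around 10 kg in a thick polystyrene box should cover four to five days. Send on a Monday or Tuesday, ideally with a courier that replenishes ice during customs delays. The box must vent and carry UN1845 and Class 9 labels.

Start the paperwork now, including any import permit or transfer agreement. Ask your shipping office about declaring the RLT, which contains guanidine thiocyanate, and mention any added beta-mercaptoethanol.

If you can, record RNA concentration and integrity and keep an aliquot back. Tell your collaborator to warm the lysates briefly at 37°C until the salts dissolve before extracting. If dry ice shipping is unreliable on that route, extract everything and send the RNA dried in stabilisation tubes at room temperature.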